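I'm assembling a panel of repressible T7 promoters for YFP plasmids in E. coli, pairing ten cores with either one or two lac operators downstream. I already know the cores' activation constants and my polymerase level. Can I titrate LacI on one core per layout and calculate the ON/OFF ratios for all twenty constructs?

Your OFF readings will combine background with T7 transcription that persists at saturating LacI. That leak depends on the operator and increases with drive, x = polymerase level/activation constant, so competitive binding alone inflates your ratios.

Add δx outside the binding fraction, and fit δ and the repression constants separately for each layout. Measure every construct without polymerase for its background. The predicted OFF level is then background + δx.

Test that prediction on a very different core in each layout. Where the floor matches, calculate the remaining ratios. Where it misses, measure them.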